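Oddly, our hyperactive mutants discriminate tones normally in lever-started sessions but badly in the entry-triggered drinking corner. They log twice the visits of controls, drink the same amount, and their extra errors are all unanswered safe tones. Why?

Most likely, the mutants often enter the corner without wanting a drink. A lever press is a request for a trial, but corner entry plays a tone even to an animal just running through, and an ignored safe tone is scored as a miss. Twice the visits for the same water fits this well. If controls drink on 80% of safe visits, mutants taking the same number of drinks would score 40% with identical hearing.

You can probably settle it from your existing logs:

1. Plot safe-visit durations for each genotype, ideally from before conditioning. Expect a sharp peak of brief visits with no pokes, larger in the mutants. If it's distinct, choose a cutoff just past it and drop all shorter visits, whatever the tone, response or genotype. Don't simply discard all visits without pokes, because that removes correct rejections too.
2. Calculate d′ and criterion separately. Casual visits should lower responses to both tones, giving a more conservative criterion and dragging down d′, so the cutoff should narrow the gap. Report results with and without it, because some quick exits are real avoidance. Suspect that if you lose a larger share of punished visits than safe ones.
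3. Plot safe-tone responses against time since the last drink. Casual visits predict that the gap between genotypes narrows after long intervals, when both are thirsty. Recalculate d′ for the thirsty visits, using the same interval for both groups.

If the deficit survives these checks, the next candidate is timing. Fast animals may poke before the response window opens, or move away from the speaker before hearing enough. Check raw poke times and film a few dozen visits, then adjust the tone onset or window. Less likely is that they are more distracted by cagemates or cage noise, in which case performance should recover when the others are inactive.

For the next run, make the tone depend on a nose poke held for about 300 ms, followed by a separate response to drink. Shape the hold gradually and keep it short, so that you aren't testing their ability to stay still. If that closes the gap, the trigger was responsible. Keep logging bare entries too, as they give you a useful measure of the hyperactivity.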